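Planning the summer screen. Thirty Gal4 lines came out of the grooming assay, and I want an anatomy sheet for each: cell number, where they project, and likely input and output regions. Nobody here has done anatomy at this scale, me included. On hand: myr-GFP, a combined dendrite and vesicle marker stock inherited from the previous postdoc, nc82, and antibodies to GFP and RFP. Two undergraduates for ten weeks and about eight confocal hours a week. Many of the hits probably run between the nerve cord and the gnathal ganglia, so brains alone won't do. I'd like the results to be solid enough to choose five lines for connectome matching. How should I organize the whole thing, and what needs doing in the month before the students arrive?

I'd run two passes: myr-GFP with nc82 on all thirty lines, then polarity markers on the best ten or so. Confocal time is your limit. You have eighty hours, and a brain plus cord takes roughly twenty to thirty minutes at 20x.

This month, expand the reporters for virgins and test the inherited stock with a driver of known polarity. Confirm its tags, too. If it's DenMark with Syt-eGFP, check that your RFP antibody recognizes mCherry. That reporter can also give stray green signal in the gnathal ganglia, mimicking output sites. Yours may not, so cross it to flies without Gal4 and stain and image the progeny exactly like your test brains. You need three primary host species, typically chicken GFP, rabbit RFP and mouse nc82, with cross-adsorbed secondaries. Run the whole protocol yourself, then start six to eight crosses weekly, beginning two weeks before the students arrive. Check FlyLight first, since your lines may already be imaged.

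Start with three to five day old adults and Janelia's FlyLight protocol: 2% paraformaldehyde for 55 minutes, nc82 at 1:30, anti-GFP around 1:1000, and two to three days each in primary and secondary. Mounting on poly-L-lysine coverslips keeps the neck straight.

Give the students two weeks to practice removing the CNS with the connective intact. In weeks three to six, dissect six per line and image three at 1 to 2 micron steps, using about forty hours including some early samples of yours. Spend weeks seven to nine on polarity and 40x or 63x details, leaving week ten for repeats. Set polarity crosses as soon as a line looks promising.

Use one sheet template covering soma counts and positions, tracts, standard neuropil names, marker distribution and consistency between animals. Have both students count independently. Treat polarity as enrichment, since both markers spill over. Your ascending neurons may well have real gnathal terminals, so score output there when puncta match the myr-GFP arbor and clearly exceed the driverless control.

Choose five lines that are sparse, reproducible and behaviorally strong. Crowded favorites will need MultiColor FlpOut for single cell shapes, so order those stocks now. Also try registering one pilot stack to the JRC2018 templates this month, because NeuronBridge searches depend on alignment, and August is too late to discover inadequate nc82 staining.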